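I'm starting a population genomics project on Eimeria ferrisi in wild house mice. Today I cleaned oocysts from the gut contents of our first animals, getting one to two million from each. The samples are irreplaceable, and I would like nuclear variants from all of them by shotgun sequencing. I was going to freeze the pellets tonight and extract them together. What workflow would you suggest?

Hold each sample for five weeks in 2% potassium dichromate, agitated at about 21°C, before any freezing or extraction. Newly cleaned oocysts can produce libraries with next to no parasite sequence. Mouse and bacterial DNA probably degrades during incubation, and freezing tonight should lock it in.

Look for sporulation on day three, but carry on afterwards, since the following weeks supply most of the benefit. Nuclear depth may end up tens of times higher. You lose nothing appreciable to organellar reads, because nuclear replication keeps up during sporulation.

These expectations come from sparse evidence in E. tenella, and the best interval for your species is unknown. Take a small weekly aliquot from your richest sample, measure parasite nuclear copies per nanogram by qPCR, and start extracting when the curve flattens.

Rinse off the dichromate, consider an additional bleach treatment, and beat with 0.5 mm glass beads, initially for three 30-second bursts. Distrust yields far above 0.5 µg per million sporulated oocysts, and sequence shallowly to check mapping before buying full depth.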